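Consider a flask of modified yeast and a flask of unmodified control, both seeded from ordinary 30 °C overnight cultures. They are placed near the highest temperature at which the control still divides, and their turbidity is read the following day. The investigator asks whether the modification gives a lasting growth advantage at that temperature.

Both inocula were made in the cool. Their enzymes and lipids persist at roughly 1/2^n per cell after n doublings, which may explain why a heat advantage can be hidden for a day or two, although that mechanism is unproven. Raising n requires fresh medium, because full-grown cultures hardly divide. Hence, keep replicate lines of both strains hot and dilute them back to OD600 0.1 every 24 hours, for approximately seven passages. Chart the density reached before each dilution, continue until neither strain shows a trend, and compare the strains on those settled values.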